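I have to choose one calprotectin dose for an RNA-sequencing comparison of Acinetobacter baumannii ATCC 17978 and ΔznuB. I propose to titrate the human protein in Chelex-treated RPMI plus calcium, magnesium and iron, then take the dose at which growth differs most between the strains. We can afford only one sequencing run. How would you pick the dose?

Change the medium first. With manganese and zinc both lacking, wildtype also grows weakly, masking the mutant's sensitivity, so you could be choosing a dose from noise. Titrate 0–400 µg/mL with 25 µM manganese and no added zinc, normalizing 10–12 hour growth to each strain's calprotectin-free wells in that medium. Experience differs across labs, so confirm that the gap widens relative to unsupplemented wells and closes with 25 µM zinc. Then sequence from the manganese-supplemented medium, at a dose that clearly separates the strains while leaving enough mutant cells to harvest.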